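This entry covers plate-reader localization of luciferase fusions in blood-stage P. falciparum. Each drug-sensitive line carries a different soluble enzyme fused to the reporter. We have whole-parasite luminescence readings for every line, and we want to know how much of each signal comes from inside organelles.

1. Synchronize to 30–34 h in normal-sodium medium, because rings and low-sodium-adapted parasites resist cytosol release.
2. Validate saponin for KAE609-dependent aldolase loss, since lots vary. If aldolase stays, recheck stage and lot first.
3. Apply 0, 100 nM and 1 µM KAE609 for 2 h, add saponin to 0.05%, and wash twice.
4. Divide pellet luminescence at 1 µM by vehicle luminescence, matching parasite numbers. Lower doses can clear aldolase yet leave cytosolic fusions looking organellar.
5. Confirm that a cytosolic fusion disappears and luminal markers stay, because this dose has limited validation.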